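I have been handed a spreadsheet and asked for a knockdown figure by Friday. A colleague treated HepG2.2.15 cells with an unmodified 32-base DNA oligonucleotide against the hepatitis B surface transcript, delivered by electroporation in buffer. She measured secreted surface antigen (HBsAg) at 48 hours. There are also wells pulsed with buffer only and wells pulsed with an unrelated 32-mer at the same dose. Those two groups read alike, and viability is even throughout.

Could delivery itself be lowering HBsAg? That is a concern when short DNA is complexed with branched polyethylenimine, because the combination can roughly halve the secreted antigen without targeting anything or harming cells. Here the DNA went in by electroporation, so no such complex existed. The unrelated oligonucleotide also agrees with the buffer wells. I can use the ordinary calculation without adding experiments. I will subtract the assay blank, compute 1 − targeting/control using the unrelated 32-mer, and send the percentage with its variation across replicates.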